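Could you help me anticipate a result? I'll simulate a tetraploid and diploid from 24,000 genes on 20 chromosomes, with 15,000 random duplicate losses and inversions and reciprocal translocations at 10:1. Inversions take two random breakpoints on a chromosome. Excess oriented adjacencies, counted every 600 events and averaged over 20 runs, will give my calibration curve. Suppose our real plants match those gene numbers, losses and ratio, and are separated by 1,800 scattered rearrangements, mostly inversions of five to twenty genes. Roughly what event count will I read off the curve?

What differs between my calibration and the plants is mainly inversion length. With about 1,200 genes per diploid chromosome, two random breakpoints span roughly 400 genes, against five to twenty in the real genomes. That would matter if I were measuring gene displacement or the sizes of conserved blocks. But an inversion changes only the two oriented adjacencies at its ends. Its internal neighbours keep their relative orientation and are simply read from the other strand. A ten-gene inversion therefore contributes the same two new adjacencies as a 400-gene one, and a reciprocal translocation also contributes two.

Could duplicate loss hide short inversions preferentially? One would vanish if all its genes were later deleted from that copy. I am losing 15,000 of 48,000 copies, or about 31%, so even a five-gene inversion disappears only roughly 0.3% of the time, and longer ones almost never. Losses also create many excess adjacencies of their own, but with the same amount of random loss on both sides, that baseline is already in my curve.

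I should also check whether breakpoint reuse cancels. The 1,800 events make about 3,600 cuts among tens of thousands of adjacencies, so only a modest fraction hit an already broken site. Because the real events are scattered, that fraction should be close to the simulated one. It would take strong hotspots, or inversions repeatedly sharing endpoints, to pull the estimate down substantially.

I therefore expect to read roughly 1,800 events, at about the third 600-event checkpoint, probably within several percent. The unrealistic inversion lengths will change how scrambled the simulated chromosomes look, but they should not materially bias this count.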